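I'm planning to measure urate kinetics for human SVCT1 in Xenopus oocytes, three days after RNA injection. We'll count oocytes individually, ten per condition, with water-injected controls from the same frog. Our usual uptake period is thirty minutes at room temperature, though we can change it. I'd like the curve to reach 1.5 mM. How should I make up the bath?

You need a concentration that is hard to reach under the conditions biologists normally trust. The trap in that position is to let a prediction stand in for a pilot. A pKa describes what is in solution, but doesn't establish how a transporter's rate will respond, and inhibition on one side of neutrality needn't be repeated on the other.

A pH 10 bath will hold your urate. Writing it off because half the urate becomes dianion, or because acid inhibits SVCT1, may sacrifice your most informative points. In HEK293 cells, five-minute urate uptake by SVCT1 is approximately equal at pH 10 and pH 7.4. That finding is lightly replicated and has no explanation, so it is grounds for trying oocytes, with no assurance about them or about half-hour exposures.

Shorten the uptake to five minutes, and check that the signal is measurable and linear. Prepare your normal saline at pH 7.4 and a sodium-matched version at pH 10 with 20 mM CAPS. Test 10 µM labelled urate in each, subtract the corresponding water-injected uptake, and put a confidence interval on the ratio. A substantial change means staying neutral and reporting clearance over the soluble range. If the ratio is around one and the oocytes remain intact, use the alkaline bath for every concentration up to 1.5 mM, and quote the pH with the constants.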